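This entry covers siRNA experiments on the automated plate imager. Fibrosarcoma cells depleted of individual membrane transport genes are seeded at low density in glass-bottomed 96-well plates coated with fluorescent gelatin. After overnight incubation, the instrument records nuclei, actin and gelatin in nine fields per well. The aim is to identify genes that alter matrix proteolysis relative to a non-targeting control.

1. Include coated wells without cells. These reveal false spots, whereas empty patches in seeded wells may be truly degraded.
2. Match seeding and incubation time, and exclude crowded wells. Distant counts depend on how many cells are secreting.
3. Fix one threshold and size limit against blind manual counts, so that small spots survive.
4. **Export spots inside and outside a filled actin mask separately.** Protease shed on vesicles can act remotely, and a knockdown may affect this far more than local digestion. A cell-only analysis discards that effect, and a well total dampens it.
5. Calculate the percentage of cells with inside spots, inside spots ÷ degrading cells, and outside spots ÷ (field area − mask area). Compare three or more independent platings, since the size of each effect is hard to predict.
6. Track hits and controls on identical gelatin every 10 minutes for 16 hours, because migration leaves footprints. Similar speeds argue against extra travel.
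7. Test conditioned medium and pelleted vesicles for protease before labelling a hit secretory, since fixed images cannot establish this.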